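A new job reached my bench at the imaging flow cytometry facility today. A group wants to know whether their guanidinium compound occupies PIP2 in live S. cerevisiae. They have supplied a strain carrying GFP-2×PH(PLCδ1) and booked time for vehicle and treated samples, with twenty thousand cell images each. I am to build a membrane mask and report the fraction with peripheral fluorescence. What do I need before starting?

Mostly, I need different strains. With a full PIP2 pool, this probe may hold on through hours of exposure to a real binder, probably by outcompeting it. Thousands of images would then give me a very precise, misleading negative.

I'll request inducible myristoylated p110α to convert some PIP2 to PIP3, plus a kinase-dead partner. Enzyme strength matters most here, since the CAAX version would strip away most of the signal I need to watch.

That makes four tubes: each strain with vehicle or compound, grown in raffinose and induced for five hours in 2% galactose. Before the full run, I'll check that active enzyme alone leaves an intermediate fraction inside my membrane-positive gate, and retune induction if necessary. Then I'll fix the gate and collect three independent experiments. If the compound sequesters PIP2, vehicle minus treated should be larger in the active strain.

I'll also ask them to plate cells expressing the milder soluble p110α. A tolerated dose should hurt those more than kinase-dead cells on the same galactose medium.

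The reasoning comes from neomycin only, so I want neomycin control tubes too. Without total lipid measurements, my report can speak only of availability.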